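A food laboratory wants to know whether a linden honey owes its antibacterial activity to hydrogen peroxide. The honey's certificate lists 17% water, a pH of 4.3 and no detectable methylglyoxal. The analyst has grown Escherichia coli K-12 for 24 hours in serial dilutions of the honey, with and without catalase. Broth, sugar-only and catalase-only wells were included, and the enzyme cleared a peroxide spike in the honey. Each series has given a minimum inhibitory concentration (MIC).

Such data arise because diluted honey generates peroxide, which catalase destroys, allowing bacteria to tolerate more honey. In honeys rich in methylglyoxal (MGO), such as manuka, catalase can also weaken inhibition by MGO itself. Crediting all rescue to peroxide can then overstate its role, so growth delays must be compared with matched MGO controls, with and without catalase. This linden honey has no detectable MGO, so those controls are unnecessary. Divide the MIC with catalase by the MIC without it, and attribute a reproducible rise to peroxide. Inhibition remaining beyond the sugar control reflects other non-peroxide factors.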